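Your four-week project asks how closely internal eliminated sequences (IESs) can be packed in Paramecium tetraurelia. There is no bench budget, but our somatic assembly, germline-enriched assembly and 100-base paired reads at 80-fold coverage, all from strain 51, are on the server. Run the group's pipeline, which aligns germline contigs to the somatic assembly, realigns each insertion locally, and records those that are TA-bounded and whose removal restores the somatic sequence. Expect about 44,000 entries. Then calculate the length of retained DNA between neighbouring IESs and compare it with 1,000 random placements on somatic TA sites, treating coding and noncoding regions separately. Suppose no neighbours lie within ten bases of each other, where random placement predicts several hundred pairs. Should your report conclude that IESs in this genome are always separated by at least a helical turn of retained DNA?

Zero pairs against an expectation of several hundred cannot reasonably be chance. TA availability and differences between coding and noncoding DNA are already represented in the randomization. Incomplete germline coverage would lose some IESs, but scattered losses would not remove every close pair from 44,000 entries, and the random placements use the same total.

The comparison does, however, assume that the pipeline can report two IESs a few bases apart. The random placements never pass through alignment, whereas every real entry does. A retained spacer shorter than ten bases is a weak anchor in such AT-rich DNA, and an aligner may prefer one long gap to two. Removing that merged insertion would also remove the spacer, fail to restore the somatic sequence, and cause the locus to be discarded. Local realignment might rescue it, but need not if it seeks a single insertion. The result could be a clean exclusion zone created entirely by the method. Deep read coverage would not correct this, and the match to a helical turn does not help, since both excision machinery and alignment scoring could plausibly impose a limit of that size.

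The distinction can be tested without bench work. Known IESs can be inserted computationally in pairs at somatic TA sites, with retained spacers from the minimum possible to about thirty bases, and the resulting contigs run through the unchanged pipeline. If close pairs are recovered as well as distant ones, their absence from the real data becomes strong evidence for a spacing constraint among assembled IESs. If recovery collapses near ten bases, the catalogue cannot answer the question at that scale.

The report should therefore not claim a universal minimum on this result. That judgement is firm, although the artefact remains only a risk. Run the synthetic pairs first, and until they are recovered, state only that the pipeline detected no neighbours within ten bases.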